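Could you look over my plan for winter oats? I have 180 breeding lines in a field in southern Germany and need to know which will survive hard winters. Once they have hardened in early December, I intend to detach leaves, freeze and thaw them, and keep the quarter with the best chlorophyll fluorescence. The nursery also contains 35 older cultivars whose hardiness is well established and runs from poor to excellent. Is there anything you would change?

In central European wheat and triticale, this test predicts survival moderately to strongly in February, but mostly weakly in December or January, even after substantial frost. Oats could behave similarly, so a December cull risks losing hardy lines.

Test your 35 cultivars in December and again in late February, and correlate each set of readings with known survival. Agreement among fluorescence parameters cannot replace that check. Screen the 180 lines at whichever time ranks the cultivars well enough. If neither does, select by freezing whole plants and scoring regrowth.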